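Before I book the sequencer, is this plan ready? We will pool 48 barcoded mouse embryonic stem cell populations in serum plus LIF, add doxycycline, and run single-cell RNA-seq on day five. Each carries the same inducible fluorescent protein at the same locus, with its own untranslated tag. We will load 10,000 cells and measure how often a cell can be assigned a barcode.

Your design resembles one in which a long wait lets the most responsive members of a mixture disappear. That requires members whose responses impose different growth or survival costs. In a transcription factor pool, strong factors start differentiation within 12–24 hours, and their cells then fall behind through slower division and death. Those screens need a first harvest at about a day.

Your populations all make the same fluorescent protein. None receives a differentiation driver, and any burden of expression is shared, so induction creates no class of strong responders to lose. The plan is ready. Harvest on day five, load your 10,000 cells, and report the fraction of cells passing quality control that have one unambiguous barcode.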